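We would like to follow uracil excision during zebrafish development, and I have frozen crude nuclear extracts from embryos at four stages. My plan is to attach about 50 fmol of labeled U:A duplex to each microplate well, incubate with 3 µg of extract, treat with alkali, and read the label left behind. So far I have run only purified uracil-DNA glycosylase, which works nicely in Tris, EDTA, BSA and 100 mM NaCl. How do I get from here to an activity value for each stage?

Best answer: Add nonspecific DNA to your buffer before you thaw those extracts. Nuclei are rich in DNA-binding proteins, and your tiny amount of duplex may be almost the only DNA available to them. Expect weak excision that gets weaker above roughly 0.5 µg of extract per well, probably because the substrate becomes covered. At 3 µg, an active stage could look inactive. Salt and BSA are not reliable protection, and purified enzyme gives no warning.

1. Put 1 µg/ml herring sperm DNA in all reactions, including the standards.

2. Because your material is different from the mammalian cells this recipe suits, try several competitor concentrations at your largest extract load. Keep the lowest one that maximizes cleavage without shifting the standards.

3. Check that the duplex stays accessible. Incubate wells with extract, then add excess purified glycosylase before the alkali. They should lose as much label as enzyme-treated wells that never saw extract. Less cleavage suggests masking.

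4. Fit the standards to y = A·exp(−Bx) + C, with y as retained signal and x as activity. Use the fitted constants to calculate x = −ln[(y − C)/A]/B for the embryos, excluding readings close to the plateau C.

5. Dilute each extract serially, and compare stages only where activity is proportional to protein. If activity per microgram drops as load rises, return to step 3. If it is proportional but small, consider U:G, which is typically processed around five times faster than U:A.

6. Verify that a lesion-free duplex survives the incubation. Uracil glycosylase inhibitor should also remove most activity at stages where UNG dominates.

The masking explanation is indirect, and the proteins involved are unidentified. The 0.5 µg figure is only a guide, and more substrate or carried-over embryo DNA may raise it. Running your dilutions with and without competitor will show where it lies for you.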